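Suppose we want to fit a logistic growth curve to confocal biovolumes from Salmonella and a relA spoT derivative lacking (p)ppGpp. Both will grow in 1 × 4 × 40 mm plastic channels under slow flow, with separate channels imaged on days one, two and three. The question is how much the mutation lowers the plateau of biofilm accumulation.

The fitted plateau inherits whatever the stacks count. By day three, in flushed channels, some Salmonella strains without (p)ppGpp leave only residual aggregates where the parent builds structures.

Write the imaged biovolume as V = D + L + S. Here D drifts, L is stationary but leaves in a flush, and S stays. D is unattached, whereas L could be either settled cells or weakly attached biofilm. Fitting V may therefore understate the defect, and fitting S alone may overstate it.

One stack cannot separate these terms. A short time-lapse at the growth flow reveals D, so take one with a stack at marked fields in both strains. Flush both identically, well above that flow but leaving parent structures intact, and repeat the stacks to obtain S. Now compare V(mutant)/V(parent) with S(mutant)/S(parent). Do this at each age, since younger cultures may behave differently.

If the ratios nearly agree throughout, fit the unflushed series. If flushing lowers them, fit both series and report both plateaus, claiming partial biofilm formation only where mutant material stays on the surface.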